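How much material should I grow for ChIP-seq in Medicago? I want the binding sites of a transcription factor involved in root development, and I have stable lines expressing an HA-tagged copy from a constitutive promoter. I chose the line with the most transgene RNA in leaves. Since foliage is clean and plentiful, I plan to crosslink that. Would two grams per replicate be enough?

Settle the tissue before the amount. Leaves can transcribe a factor abundantly yet degrade the protein, leaving nothing to immunoprecipitate. Find where the native gene peaks, perhaps root tips, and blot that tissue beside leaves, with matching wild-type controls. Native expression is only a guide, so choose your ChIP material and line from the bands. If leaves are blank, incubate their living protoplasts with 50 µM MG132 or DMSO, sampling at zero, two and four hours. Signal only with MG132 points to the proteasome. Inhibitors in your ChIP buffer cannot restore protein lost before harvest.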